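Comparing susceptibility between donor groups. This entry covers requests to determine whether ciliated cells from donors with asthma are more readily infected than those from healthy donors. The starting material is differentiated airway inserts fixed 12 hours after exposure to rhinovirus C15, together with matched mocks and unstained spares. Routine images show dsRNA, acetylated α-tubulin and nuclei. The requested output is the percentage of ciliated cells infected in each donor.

The usual calculation divides infected tufted cells by all tufted cells, but infection can disperse apical tubulin while the ciliated-lineage factor FOXJ1 persists. Infected ciliated cells then drop out of the count, and the more damaged group can appear less susceptible.

1. Stain spares for FOXJ1, dsRNA, acetylated tubulin and nuclei, setting thresholds on matched mocks, where tufts are dependable.
2. Collect full-depth stacks at steps of 1 µm or less, so each signal can be traced to its nucleus.
3. **Count every FOXJ1-positive cell as ciliated, with or without a tuft.** This recovers the missing cells. Include but flag clearly tufted FOXJ1-negative cells.
4. Record tubulin separately as apical, dispersed or absent, because infection alters it.
5. Divide infected ciliated cells by all ciliated cells per donor, then compare groups. Shed cells remain uncounted.
6. Check the effect locally, because evidence is limited and other labs' results are mixed. FOXJ1-positive cells should lack tufts more often among infected cells than among neighbors or mocks if the cause is damage and not immaturity.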